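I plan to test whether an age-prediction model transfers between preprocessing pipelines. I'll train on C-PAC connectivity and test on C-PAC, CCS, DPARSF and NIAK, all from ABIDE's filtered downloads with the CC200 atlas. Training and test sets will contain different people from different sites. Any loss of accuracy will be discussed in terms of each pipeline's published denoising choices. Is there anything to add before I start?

Leakage is what most reviewers would ask about, but your separation of people and sites deals with that.

I'd look at how you know what was done to the inputs. Their history reaches you only through a repository's naming scheme. When a recorded operation is missing from some files, they differ from the others in a way that no reading of the methods will reveal, and the consequences get pinned on the published differences.

Your training data are band-passed, as are the CCS and DPARSF test sets. However, the NIAK series that ABIDE offers as filtered are exactly its unfiltered series. The reason isn't known. That test therefore changes both pipeline and frequency content. I would suspect some extra loss of accuracy, though its size has to be measured, and you could wrongly conclude that it all comes from NIAK's denoising.

Add an audit before training. Fetch both variants for the same subjects from every pipeline, and compute the maximum absolute difference for each pair. Exact zeros expose an ineffective option. Then look for strong spectral attenuation above 0.1 Hz, taking repetition times from each site, to establish which files were filtered.

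Run the transfer test twice with identical splits, once as planned and once after applying your own 0.01–0.1 Hz filter to all four unfiltered sets, retraining on the new C-PAC data. Report how much of NIAK's accuracy gap survives. Denoising is a candidate for that remainder, and stays untested until you vary it alone.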